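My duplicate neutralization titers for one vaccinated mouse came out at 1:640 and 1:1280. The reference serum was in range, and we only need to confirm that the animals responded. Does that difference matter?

No, that difference doesn't matter. In a twofold dilution series, 1:640 and 1:1280 are one well apart, which is normal variation for a neutralization assay. Your reference serum was in range and both values show a clear response, so there's no need to repeat it.

Report the geometric mean, about 1:905, or follow your lab's usual rule for duplicates, and count the mouse as a responder against your prebleed or control baseline. I'd only retest a sample if its duplicates differed fourfold or more, or fell on either side of your responder cutoff.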